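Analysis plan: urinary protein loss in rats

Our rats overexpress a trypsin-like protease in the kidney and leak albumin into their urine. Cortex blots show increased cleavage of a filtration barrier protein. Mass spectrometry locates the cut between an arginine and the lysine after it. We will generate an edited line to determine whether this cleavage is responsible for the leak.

We will substitute glutamine for that arginine alone. Removing the lysine too could gain little and inactivate the protein, itself causing leakage, so we will consider it only if substantial cutting persists in protease-overexpressing kidneys.

Normal abundance, location and dimerization will not establish function. Because support for this design comes from one protein, otherwise normal homozygotes will be compared with wild-type, substrate-null and protease-null rats for survival, histology and albumin excretion. Matching the substrate null will exclude the line from rescue testing. Matching the protease null will suggest that ordinary cleavage is necessary.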